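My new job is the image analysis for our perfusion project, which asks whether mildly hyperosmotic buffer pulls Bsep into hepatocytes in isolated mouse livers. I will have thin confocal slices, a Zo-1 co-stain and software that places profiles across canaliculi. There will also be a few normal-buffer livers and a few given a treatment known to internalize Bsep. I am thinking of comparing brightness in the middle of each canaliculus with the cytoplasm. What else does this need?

I should start with Bsep at the Zo-1 peaks over nearby cytoplasmic Bsep, dropping the middle. In duct-ligated rats, my original idea detects internalization, but this ratio separates the groups more sharply. I'll keep only the top 20–30 profiles per image by Zo-1 symmetry and valley depth, as controls can otherwise look different.

Perfused mouse liver could favor another score, though. I'll run junction/cytoplasm, center/cytoplasm and whole-profile variance on identical profiles from both reference groups, then take whichever splits them best while my normal-buffer livers stay together.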